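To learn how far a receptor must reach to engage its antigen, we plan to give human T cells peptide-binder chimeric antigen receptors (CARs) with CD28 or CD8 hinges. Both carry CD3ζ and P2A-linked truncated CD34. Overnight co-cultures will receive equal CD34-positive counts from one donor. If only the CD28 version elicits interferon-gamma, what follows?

The cells are counted by one molecule but act through another. Any sign that can survive the failure of the working part will overstate success. Silicone fibers spun inside a particle-laden shell look perfect because the shell holds their shape, yet can merge into a nearly airtight film once cured and washed.

Here CD34 supplies the reassuring appearance. For unknown reasons, it can accumulate while the CAR is nearly absent, in just one of two similar constructs. A missing receptor would then be mistaken for one that cannot reach.

Nothing about reach follows until CAR protein is verified. Before normalizing, blot both cultures and untransduced cells for cytoplasmic CD3ζ, seeking a transduction-specific band above the endogenous 16 kDa one. If it is faint despite good CD34 staining, sequence the plasmid and remove the marker cassette. Should expression and function return, compare both hinges in that format.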